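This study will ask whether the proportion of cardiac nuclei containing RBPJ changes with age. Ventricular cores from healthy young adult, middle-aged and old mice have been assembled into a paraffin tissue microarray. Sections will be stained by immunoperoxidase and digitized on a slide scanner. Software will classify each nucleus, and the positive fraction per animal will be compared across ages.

The classifier will receive images stained for total RBPJ with Cell Signaling's rabbit monoclonal D10A4. Clone T6709 is excluded from this endpoint because its tissue signal reflects Notch activation and is almost absent from unstressed adult myocardium. The software would call RBPJ-containing nuclei negative, and an age-related change in signaling could pass for altered expression.

Because experience with these clones varies among laboratories, the analyst will first inspect consecutive array sections stained with each, alongside infarcted heart. Resting cores that stain only with D10A4, while the infarcted heart stains with both, would support this choice.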